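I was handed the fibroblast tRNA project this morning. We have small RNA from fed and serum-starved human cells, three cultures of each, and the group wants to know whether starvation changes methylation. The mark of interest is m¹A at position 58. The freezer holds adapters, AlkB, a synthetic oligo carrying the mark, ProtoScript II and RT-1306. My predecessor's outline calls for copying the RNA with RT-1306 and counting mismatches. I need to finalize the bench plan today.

My first question is whether the reason for picking this enzyme applies to the base I am measuring. Trouble arises when a reputation earned at one modification is carried over to another. If I were mapping m³C, I would start with ProtoScript II, which reads through that base with strong misincorporation despite being an M-MuLV derivative. Performance at m¹A would be a poor guide there.

Our target, however, is m¹A itself, and RT-1306 was evolved to cross it and leave mutations. Nothing is being extrapolated, so I will follow the outline.

1. I will add the synthetic m¹A oligo to each sample and ligate the 3′ adapter, so that the control experiences the same handling as the tRNA.
2. I will split each ligation into an AlkB-treated portion and an untreated portion, then clean up both in the same way.
3. I will reverse transcribe with RT-1306 under its established m¹A conditions, processing fed and starved samples together.
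4. I will ligate the second adapter to the cDNA, which keeps truncated products in the library, and then amplify and sequence.
5. I will inspect the oligo first. It should show read-through with mismatches that decline after AlkB. If it does not, I will troubleshoot before interpreting the cells.
6. I will align the tRNA reads, group genes that cannot be distinguished, and locate position 58 by standard tRNA numbering. Its mutation rate is non-A calls divided by coverage.
7. I will calculate AlkB sensitivity as 1 − (treated rate / untreated rate) and keep well-covered sites whose signal is above background and falls with treatment.
8. I will compare untreated rates between fed and starved cells, using each culture as one replicate.

I will report relative changes, since absolute methylated fractions would require calibration. RT-1306 stays in the protocol.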